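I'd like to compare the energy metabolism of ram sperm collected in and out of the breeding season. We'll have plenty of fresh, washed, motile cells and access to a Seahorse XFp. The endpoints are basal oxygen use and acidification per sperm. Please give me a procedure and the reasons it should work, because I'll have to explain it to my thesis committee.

Run a pilot with dense, unattached sperm before committing to any coating. Cauda sperm from B6D2F1 mice give steady rates this way, making attachment unnecessary, but you must find out whether ram sperm do.

1. Bring the cells to 100 × 10⁶/ml and pipette 80 µl, or 8 × 10⁶ sperm, into six wells. Keep two cell-free.
2. Centrifuge for one minute per orientation at 1,300 × g and withdraw the liquid.
3. Fill every well with 200 µl of modified Tyrode's (37°C, pH 7.4, HEPES and bicarbonate replaced by NaCl), resuspending the sperm.
4. Allow 12 minutes to equilibrate. Collect eight untreated cycles, mixing for two minutes, pausing for one and measuring for three. Cycles three to six supply the baseline average.
5. Inject rotenone and antimycin A to 1 µM each.
6. Examine the wells for settling, and only then mix and count 10 µl.
7. Divide each rate by (sperm per µl × 2 µl).

For your committee, the reasons differ in strength. In the mouse preparation, oxygen falls markedly during readings and recovers completely between them, and the uncoupler FCCP can still increase respiration. Those are observations. That replenishment causes the steady rates is a plausible explanation, but no more.

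The large load rests on geometry. The temporary chamber encloses 2 µl, or 1% of a uniform suspension, so a load meant for attached cells would leave few sperm inside it. Eight million works for mice without being a proven minimum or optimum.

The same geometry argues against dividing by the whole well's count, but uniform dispersion itself is unverified. Sperm resting under the sensor would inflate per-cell values, so seasonal differences in settling could look metabolic. Stable traces can't rule that out.

If oxygen recovers only partly, try extended mixing or fewer sperm and check again. If the raw oxygen trace recovers fully every time, rates are flat from cycle three and the inhibitors depress oxygen use, do the seasonal comparison in suspension.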